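Rising activity in a mouse's hippocampus is easily misread as learning. Yet strong viral expression of the calcium sensor GCaMP6s itself makes dentate granule neurons more excitable, possibly by buffering calcium, and can provoke seizures that early and final checks miss. An imaging label can change its subject while passing routine inspection.

Worm users should consider this case before booking more microscope time.

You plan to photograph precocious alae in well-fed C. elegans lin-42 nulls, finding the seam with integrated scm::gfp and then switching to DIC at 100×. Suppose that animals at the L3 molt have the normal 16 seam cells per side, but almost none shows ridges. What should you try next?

Again the label sits in the cells whose behaviour matters, where it can shift their output. The array stands in for the calcium sensor, and the normal cell count for the reassuring checks. This time the phenotype shrinks, a fact the mouse could not predict, and you could waste sessions adjusting good optics.

In lin-42 nulls, scm::gfp suppresses nearly all precocious alae. Bring us unmarked mutants, since DIC needs no fluorescence. If you need a nuclear label, try elt-5::his-24::mCherry, which preserves the phenotype. Grow it alongside the unmarked strain, score about 20 of each to catch gross suppression, and compare both the any-alae and complete-alae fractions before collecting your images.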